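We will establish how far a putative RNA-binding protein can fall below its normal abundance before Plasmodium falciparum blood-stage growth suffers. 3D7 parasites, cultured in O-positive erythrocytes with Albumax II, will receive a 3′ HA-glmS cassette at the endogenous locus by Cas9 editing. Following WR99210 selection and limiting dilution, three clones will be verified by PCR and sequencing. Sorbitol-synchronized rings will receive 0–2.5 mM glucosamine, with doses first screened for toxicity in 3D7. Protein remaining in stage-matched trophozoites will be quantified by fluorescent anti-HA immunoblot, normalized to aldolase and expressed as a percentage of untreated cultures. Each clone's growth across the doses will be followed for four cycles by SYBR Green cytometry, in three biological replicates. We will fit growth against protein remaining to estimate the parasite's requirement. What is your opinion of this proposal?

The proposal depends on what the parasite experiences before any glucosamine is added, because that state defines 100% on the abundance axis. From the moment of editing, its transcript carries a ribozyme and an altered 3′ end, and its protein carries a tag. The parasite also makes its own glucosamine-6-phosphate, the ribozyme's activator, so some cleavage may occur throughout selection, cloning and routine culture. Untreated clones could therefore hold substantially less protein than 3D7, or possibly more, while growing normally.

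That matters because the question concerns normal abundance. As a rough illustration, if editing leaves 40% of the native level and growth falters at half the untreated signal, the apparent requirement is 50% while the true one is 20%. An anti-HA blot cannot reveal this, since the parent has no tag, and all three clones would share the offset. An inactive ribozyme control would expose basal cleavage but miss the effects of the tag and altered untranslated region.

Other concerns are weaker. Glucosamine can slow parasites by itself, but the parental screen addresses that, provided it spans the same four cycles. Knockdown could delay development and mimic protein loss, which stage matching largely prevents. Ribozyme knockdown may also be too shallow to impair growth, but that would still give a useful bound on the requirement, and four cycles allow both depletion of existing protein and accumulation of small defects.

I would proceed with one addition: measure the protein in untreated clones against stage-matched parental 3D7 by a method independent of the tag, such as targeted mass spectrometry or an antibody to the native protein, and rescale the curve to that parental level. Whether the baseline has actually shifted at this locus is uncertain, but I am confident that the present design cannot detect a shift and so risks misstating how much loss the parasite tolerates.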